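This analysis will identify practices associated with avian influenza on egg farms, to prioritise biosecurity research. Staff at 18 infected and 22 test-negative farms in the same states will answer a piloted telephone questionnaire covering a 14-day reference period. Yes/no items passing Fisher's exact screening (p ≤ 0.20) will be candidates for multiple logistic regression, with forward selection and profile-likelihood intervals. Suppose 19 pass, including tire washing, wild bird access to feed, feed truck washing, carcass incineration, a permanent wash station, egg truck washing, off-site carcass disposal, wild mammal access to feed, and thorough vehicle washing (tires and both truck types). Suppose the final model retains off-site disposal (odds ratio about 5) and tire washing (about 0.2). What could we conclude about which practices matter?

Several candidates measure nearly the same thing. Thorough vehicle washing is defined by tire, feed truck and egg truck washing, and a permanent wash station makes all of them more likely. Incineration and off-site disposal are largely alternatives. Separating these effects requires farms that do one without the other, and among 40 farms there will probably be very few for the washing items.

That overlap changes the interpretation. Forward selection takes whichever related item fits slightly better, after which the others add little. Changing a few answers could swap the winner, and its odds ratio partly carries the effects of its omitted partners. Profile-likelihood intervals do not account for this selection. We will therefore cross-tabulate related items, refit with one variable per group, and bootstrap the selection. Dropped items, including wildlife access to feed, will not be considered cleared.

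We could conclude that vehicle hygiene and carcass handling are associated with infection and deserve follow-up. We could not single out tire washing or off-site disposal as the responsible practice, or assign either its own fivefold effect.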